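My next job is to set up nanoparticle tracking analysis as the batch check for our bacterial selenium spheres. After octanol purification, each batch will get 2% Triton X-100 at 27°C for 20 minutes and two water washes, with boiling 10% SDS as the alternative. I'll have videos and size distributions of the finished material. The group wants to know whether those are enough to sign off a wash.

Tracking follows individual objects, but it still derives size from diffusion, so a clump will register as one big particle. It also tells me nothing direct about cap chemistry.

I'm tempted to approve Triton because it is mild. However, it can leave more aggregates than boiling SDS while removing less cap. I can't assume SDS holds size either. Labs get different results, even from one strain, ranging from no significant change to stepwise enlargement as the cap comes away, and the disagreement is unexplained.

So I need to test our material in two ways. I'll keep some untreated and put water-only, Triton and SDS portions through matching spins and rinses. I'll track all four in water with the same settings, compare diameters and distribution widths, and measure zeta potential. Several electron microscope fields per portion will confirm any clumps.

For the cap, I'll pellet aliquots at 16,000 g for 20 minutes, resuspend in water, and determine protein, carbohydrate and lipid per milligram of dry particles.

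If the water control grows, I'll work on pelleting and resuspension first. I'll sign off a detergent only if it adds no further deterioration, and record its cap composition alongside.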